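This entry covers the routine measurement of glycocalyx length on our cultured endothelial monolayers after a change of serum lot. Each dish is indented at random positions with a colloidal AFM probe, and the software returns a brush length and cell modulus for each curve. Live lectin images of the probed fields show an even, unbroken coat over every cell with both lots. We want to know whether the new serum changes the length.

1. Review the lectin images. On patchy tissue, bare sites yield false short lengths and high moduli, so curves need classifying first. These cells are coated throughout, so pool the fits as usual.
2. Inspect the curves for drift and poor baselines, because both distort fitted length.
3. Take the geometric mean of length and of modulus across each dish, since its curves all sample one kind of surface.
4. Compare serum lots using independent cultures as replicates, because curves from a single dish share their history.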